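# Use 1 part Matrigel to 4 parts medium for cortical cavity grafts

When dense suspensions of embryonic mouse forebrain cells fill small, fresh cavities in adult mouse cortex, a 1:4 mix of Matrigel to medium gives more consistently sized grafts than 1:2 or 1:3. Those richer mixes often leave gaps against the host, so adding Matrigel for a firmer gel can cost you contact and reproducibility. Grafts are also larger at 1:4 than at either 1:3 or 1:5.

Start at 1:4. The other amounts and timings below are workable, though not shown to be better than alternatives.

1. Resuspend E12.5 telencephalic cells at about 500,000 cells/µL in a cold mix of 1 part Matrigel to 4 parts medium.
2. Once bleeding stops, fill the cavity. One that is 1.25 mm wide and 1 mm deep holds 1.23 µL.
3. Top off with about 0.5 µL as neighboring tissue absorbs fluid.
4. Allow 10–30 minutes for gelling before sealing.

Results differ between labs, so check the ratio on your own material. Run 1:4 alongside your usual mix in several animals each, matching lot, cell density, volume and handling. Judge setting in the cavity, with cells present. At two weeks, score graft area, gaps and variability blind, and compare vessel density with the opposite hemisphere. This can show which mix fills better, but not why. If both leave gaps, check bleeding, top-off and delivery temperature.

One possible explanation, which is not established, is that cavity walls and packed cells support a weak gel while the softer matrix lets cells spread. Alternatively, richer mixes may deliver unevenly because they are more viscous and start setting early. In that case, colder tools and faster delivery might rescue them.

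Good fill does not ensure normal vessel density. At 1:4, expect about half the density of intact cortex at four weeks. Density is also low at 1:3. If vessels are your priority, also try 1:5, which may come closer to normal, although an advantage over 1:4 is not established.

This advice applies to cavities 1.25 mm wide, with VEGF and methylprednisolone in the carrier. The 1:4 mix also fills 2 mm cavities evenly. Its performance is not established across lots, against mixes richer than 1:2, with sparse suspensions, other cells or other scaffolds, or in chronic, unconfined or wider sites.

Use more Matrigel if a low-protein lot stays liquid in the cavity despite adequate time, warmth and bleeding control. Follow the usual protein concentration guidance for free-standing gels such as culture domes. For cavity grafts, use 1:4 unless your usual mix does at least as well in your hands.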